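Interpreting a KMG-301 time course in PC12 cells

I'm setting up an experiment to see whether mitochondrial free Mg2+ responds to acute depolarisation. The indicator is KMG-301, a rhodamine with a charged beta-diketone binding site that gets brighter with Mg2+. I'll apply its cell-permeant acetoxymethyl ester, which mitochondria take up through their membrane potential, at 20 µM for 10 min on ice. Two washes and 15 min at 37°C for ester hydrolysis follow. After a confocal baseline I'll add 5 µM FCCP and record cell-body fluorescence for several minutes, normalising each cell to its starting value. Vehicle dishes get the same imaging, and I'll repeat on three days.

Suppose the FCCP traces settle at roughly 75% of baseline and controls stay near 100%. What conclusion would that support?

Let's start with what holds the dye in place. Membrane potential draws it into mitochondria, and FCCP removes that potential, so we should ask whether a quarter of the signal could simply leak away. That would happen with a freely permeant cation such as TMRE. Here, though, hydrolysis unmasks a charged binding site, leaving a poorly permeant molecule that no longer needs the potential to stay inside. Residual ester could escape, but its binding site is masked, so it should contribute little Mg2+-dependent fluorescence. Leakage is unlikely to account for a drop this large.

Next, FCCP lowers matrix pH from roughly 8 towards 7. We would need protonation of the fluorophore or binding site to change appreciably over that range, and neither this type of rhodamine nor its acidic chelating group should titrate much there. The steady vehicle traces also argue against bleaching or imaging drift.

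So we can conclude that acute FCCP depolarisation lowers mitochondrial free Mg2+, consistent with release into the cytosol. We should report a 25% fall in fluorescence, since converting that to a concentration needs calibration. Showing efflux specifically, as opposed to increased binding within the matrix, would take a further measurement such as cytosolic Mg2+.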